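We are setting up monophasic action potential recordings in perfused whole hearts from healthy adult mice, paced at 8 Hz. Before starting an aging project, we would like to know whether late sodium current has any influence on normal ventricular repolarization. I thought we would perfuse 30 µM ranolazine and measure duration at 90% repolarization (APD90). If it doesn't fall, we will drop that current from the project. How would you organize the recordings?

I would base that decision on a more selective blocker. In isolated mouse ventricular cells at 1 Hz, your ranolazine concentration inhibits late current but extends APD90, presumably through other channels, even though its usual off-target, IKr, hardly operates there. Eleclazine at 10 µM shortens APD90 in healthy cells, so you risk dropping a current that matters.

Those observations are limited, and rapidly paced whole hearts may respond differently. Treat your first series as a pilot.

1. Assign separate hearts to eleclazine, ranolazine and vehicle, using the concentrations above as starting points.
2. Hold temperature, pacing, electrode position and exposure time constant.
3. Compute 100 × (APD90 after − APD90 before)/APD90 before for each heart, and compare with vehicle.
4. Also subtract the duration at 25% repolarization from APD90 to examine the late phase.
5. Voltage-clamp myocytes from the same strain to confirm that each concentration inhibits late current.

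If eleclazine shortens APD90, keep the current in your project whatever ranolazine does. If neither shortens it, check isolated cells at 1 Hz before concluding anything beyond your pacing conditions.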